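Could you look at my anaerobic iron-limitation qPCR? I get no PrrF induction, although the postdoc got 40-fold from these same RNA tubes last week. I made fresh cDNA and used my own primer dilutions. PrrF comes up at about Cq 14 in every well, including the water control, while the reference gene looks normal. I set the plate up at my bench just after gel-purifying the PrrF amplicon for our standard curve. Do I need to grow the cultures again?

No, your cultures and RNA are very likely fine. A water control at Cq 14 means heavy contamination, almost certainly from the PrrF amplicon you had just purified. It swamps the real signal in every well, while the reference looks normal because its primers can't amplify that product. Check the existing melt curves: the same peak in the water as in the postdoc's samples supports carryover, whereas a lower one would suggest primer dimer and a dilution error.

Discard your primer dilutions, water and any master mix opened that day. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes and rinse, since ethanol won't destroy DNA. Then move to a clean area with fresh gloves, filter tips and pipettes that haven't handled PCR products.

Run a few water controls with fresh reagents first, alongside the postdoc's cDNA if any remains. The water should be blank or above about Cq 35. If it's still early, reorder the primers. Once it's clean, remake your cDNA, including no-RT controls to check whether amplicon reached the RNA tubes. If it did, use untouched aliquots or DNase treat them before considering new cultures.

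From now on, keep the concentrated amplicon away from your setup area, and add the diluted standards last, with the sample wells already capped.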